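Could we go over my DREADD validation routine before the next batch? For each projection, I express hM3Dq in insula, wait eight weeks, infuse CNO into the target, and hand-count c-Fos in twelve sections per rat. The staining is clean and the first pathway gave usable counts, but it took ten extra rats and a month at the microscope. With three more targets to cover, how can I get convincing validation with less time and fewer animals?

First check each pathway in slices. Terminal hM3Dq can suppress release, though perhaps not at your synapses, and c-Fos doesn't measure release. Co-express ChR2 in three or four rats per pathway, sharing rats across targets where possible. Record light-evoked and spontaneous EPSCs before and during 10 µM CNO, with ChR2-only controls. If evoked transmission doesn't increase, switch to retrograde Cre with DIO-hM3Dq and systemic CNO, validating with insular c-Fos and accepting that collaterals are recruited too.

For pathways that pass, I'd do the c-Fos in your behavioral rats and automate the counting.

1. After testing, infuse CNO into one hemisphere and vehicle into the other, then perfuse 90 minutes later. Treat fluorophore controls identically, and compare between rats for midline targets.
2. Subsample your existing counts to see whether three or four sections give the same answer.
3. Tune QuPath against those hand counts, then run everything blind with fixed settings.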